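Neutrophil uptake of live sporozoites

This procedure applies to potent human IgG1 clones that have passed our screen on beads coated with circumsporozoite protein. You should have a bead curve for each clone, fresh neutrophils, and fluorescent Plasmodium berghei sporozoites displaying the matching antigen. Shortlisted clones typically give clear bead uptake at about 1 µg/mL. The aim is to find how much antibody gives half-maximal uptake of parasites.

1. Take the concentration where bead uptake disappears, usually near 100 ng/mL, as your maximum. Sporozoites can need far less antibody than beads, so screening doses risk saturation and direct killing.
2. Prepare six concentrations in fivefold steps. This centers the plate on low ng/mL levels, where parasite uptake can already be strong.
3. Check the first plate against antibody-free controls, because this range is provisional and thinly supported. Uniformly high uptake calls for more dilution, while a curve still rising calls for higher doses with viability monitoring.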